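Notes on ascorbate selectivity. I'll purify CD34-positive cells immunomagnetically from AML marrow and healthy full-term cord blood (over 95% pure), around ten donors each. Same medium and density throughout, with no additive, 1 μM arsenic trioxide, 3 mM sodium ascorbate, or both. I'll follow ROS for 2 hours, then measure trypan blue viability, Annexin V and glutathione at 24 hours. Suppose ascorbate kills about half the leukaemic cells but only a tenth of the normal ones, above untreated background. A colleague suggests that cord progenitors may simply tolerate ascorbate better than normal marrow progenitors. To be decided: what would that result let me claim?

Let's first work out the exposure. At 3 mM, ascorbate kills mainly by generating hydrogen peroxide in the medium, plausibly tens to hundreds of micromolar over a few hours. Cells clear that peroxide, so density and medium matter greatly, but we have matched both. The 2-hour ROS window covers the early insult, and 24 hours allows death to appear.

Could contaminating red cells protect the cord cultures through their catalase? At a rough density of 500,000 cells per millilitre, our purity allows fewer than 25,000 nucleated contaminants, only some of them erythroid. Unless many unlysed red cells escaped the purity count, that is unlikely to explain the gap.

Now we can size up the colleague's suggestion. To erase the selectivity, normal marrow progenitors would have to die at about 50%, five times the cord figure. Peroxide dose responses can be steep, so that isn't impossible, and age could shift sensitivity somewhat. However, both normal populations are largely resting CD34-positive progenitors with good antioxidant defences, whereas AML cells commonly carry a higher oxidative burden. Even if marrow death were double the cord figure, we would still have 20% against 50%.

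We can therefore claim that 3 mM ascorbate preferentially kills AML CD34-positive cells over normal cord blood CD34-positive cells under these culture conditions, with leukaemic selectivity the likeliest explanation. A few adult marrow samples would extend that claim to the matching tissue. Sparing of long-term stem cell function, benefit in patients and synergy with arsenic would each need their own evidence.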